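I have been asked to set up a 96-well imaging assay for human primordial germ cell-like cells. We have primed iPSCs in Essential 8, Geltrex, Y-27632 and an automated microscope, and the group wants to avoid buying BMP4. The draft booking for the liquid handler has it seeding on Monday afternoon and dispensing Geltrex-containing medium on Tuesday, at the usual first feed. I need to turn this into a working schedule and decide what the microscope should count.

I should move the first Geltrex addition to Monday, 2.5 hours after seeding, and keep the ROCK inhibitor in it. Tuesday is convenient, but the timing of this overlay decides fate. Cells overlaid at 24 hours mostly make epiblast-like cysts or amniotic tissue without germ cell-like cells, and adjusting density will not recover them. With an early overlay, amnion-like cells appear first and induce germ cell fate in their neighbours.

My schedule will run as follows.

1. I will coat the wells with 1% Geltrex for at least an hour at 37°C, with no gel bed.
2. At 09:00 on Monday, I will seed single cells at 35,000 cells/cm² in Essential 8 with 10 µM Y-27632 and incubate at 37°C.
3. At 11:30, the handler will gently exchange this for Essential 8 with 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632.
4. At 09:00 on Tuesday, it will supply fresh overlay without Y-27632.
5. Every daily feed after that will also contain 4% Geltrex.

Negative control wells will get 500 nM LDN193189 for the first two days. Everywhere else, I must keep out BMP, WNT and TGF-β/NODAL inhibitors.

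I need spare wells to check for ISL1-positive cells at 24 hours and SOX17-positive, ISL1-negative cells around 36 hours. On day 3, the microscope should count nuclei positive for TFAP2C, SOX17 and NANOG together and divide by all nuclei. SOX17 alone would include endoderm. I expect a few percent, within irregular cysts of mixed lineages. If the cysts look uniform, I will check the dispensing time and Geltrex concentration first.

Nobody knows why the timing matters, and the best interval has not been finely mapped. Since this line is new to the assay, my first plate will compare the early overlay with additions at 12 and 24 hours, judged by day 3 marker counts.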